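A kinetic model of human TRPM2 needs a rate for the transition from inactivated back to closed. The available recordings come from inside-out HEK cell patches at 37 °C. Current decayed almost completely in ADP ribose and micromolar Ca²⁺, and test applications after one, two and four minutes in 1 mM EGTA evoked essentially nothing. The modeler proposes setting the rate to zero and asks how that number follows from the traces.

The traces constrain only the rate in that particular wash. If Ca²⁺ binding favors inactivation, detailed balance requires inactivated channels to bind Ca²⁺ more tightly. Call their apparent dissociation constant K. At binding equilibrium, their Ca²⁺-free fraction is K/(K + [Ca²⁺]). If only that fraction recovers, at rate k₀, then

observed rate ≈ k₀/(1 + [Ca²⁺]/K).

EGTA leaves about 1 nM Ca²⁺. When K is far smaller, the observed rate approaches zero even though k₀ does not. Human TRPM2 appears to fall in this range, so the wash must go lower. Mass action shows how:

free Ca²⁺ ≈ chelator's apparent Kd × total contaminating Ca²⁺/unbound chelator.

Both tighter binding and more chelator help, which leads to this procedure.

1. Make the wash from 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA, brought to pH 7.1 with NaOH, for low picomolar Ca²⁺. Exclude Mg²⁺, which competes for CDTA, and ADP ribose, which stabilizes the Ca²⁺-bound inactivated state.
2. Add 10 µM dioctanoyl-PIP₂ and 200 µM AMP to every bath solution to maintain PIP₂ and block TRPM4-like currents. Use 1 mM EGTA in the pipette.
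3. Inactivate with 32 µM ADP ribose and about 110 µM free Ca²⁺.
4. Wash for ten seconds to several minutes, probing with a few rapidly exchanged 1–2 s agonist pulses. Recovered channels inactivate unusually fast, so every probe costs signal.
5. Fit normalized peaks against cumulative wash time, excluding pulses. Report the time constant and plateau, expecting incomplete recovery.
6. Give one patch equal EGTA and CDTA washes, in that order. Recovery only after CDTA supports trapping. Zebrafish TRPM2, which recovers in EGTA, serves as a positive control.

The human evidence is qualitative, the picomolar values are calculated from 25 °C constants, and CDTA might remove structural metals. Intermediate Ca²⁺ levels are untested, and recovery here does not establish recovery in cells.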